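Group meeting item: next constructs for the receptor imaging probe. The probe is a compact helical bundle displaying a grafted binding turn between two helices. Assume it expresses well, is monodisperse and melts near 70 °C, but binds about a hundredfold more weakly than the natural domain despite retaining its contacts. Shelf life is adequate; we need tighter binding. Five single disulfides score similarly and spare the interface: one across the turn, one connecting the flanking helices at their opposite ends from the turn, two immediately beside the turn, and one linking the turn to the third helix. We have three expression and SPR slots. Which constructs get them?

The contacts are retained and the protein is folded, so the natural diagnosis is a floppy turn that pays an entropic price on binding. Most people would therefore pick the disulfide across the turn and its two neighbours. Aggregation and global unfolding look like poor explanations, given a monodisperse protein melting near 70 °C, and extra stability alone should buy almost nothing.

But suppose those three all bind no better, or worse. That could happen if the turn is held in slightly the wrong shape. A disulfide has strict geometric preferences, and placing one in or beside a short turn can distort the very backbone that presents the contacts. Similar design scores can't resolve that, and three local staples could easily fail together.

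Could the distant one help, then? The flanking helices set the spacing and orientation of the turn's two ends. If they splay or slide, the turn moves with them, and a high melting temperature doesn't exclude such motion within the folded state. Tying their far ends closes the hairpin into a ring and could restrict that motion while leaving the turn free to settle against the receptor. It might do nothing if the helices are already well packed, but it seems the least likely to damage the binding geometry.

The link to the third helix tests something different again, namely the turn's position relative to the bundle, although it also risks pulling it out of place. The two adjacent disulfides largely repeat the hypothesis tested by the one across the turn.

I'd give the slots to the disulfide at the far ends of the flanking helices, the one across the turn, and the link to the third helix. I'm fairly confident in that spread, much less so about the winner. Confirm that each is an oxidised monomer before SPR, since disulfide dimers could mimic improved affinity through avidity.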